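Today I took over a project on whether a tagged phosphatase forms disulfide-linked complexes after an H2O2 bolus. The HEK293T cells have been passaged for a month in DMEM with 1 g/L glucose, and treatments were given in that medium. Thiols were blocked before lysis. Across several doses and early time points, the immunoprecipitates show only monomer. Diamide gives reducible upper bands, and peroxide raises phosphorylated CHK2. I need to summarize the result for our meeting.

A negative like this would worry me if the cells had been raised in high glucose, which can conceal peroxide-induced complexes, probably by fueling their reduction. These cells were already grown and treated at 1 g/L, so that explanation doesn't apply. Diamide shows that the assay can detect complexes, and CHK2 phosphorylation shows that peroxide reached the cells. I'll read the blot as it stands and report that an H2O2 bolus produced no detectable intermolecular disulfides of this phosphatase, listing the doses, times and medium.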